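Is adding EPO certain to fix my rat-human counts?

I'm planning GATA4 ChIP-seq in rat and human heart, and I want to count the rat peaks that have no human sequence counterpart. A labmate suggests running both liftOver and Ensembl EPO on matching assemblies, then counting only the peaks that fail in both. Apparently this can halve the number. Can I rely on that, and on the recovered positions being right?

It is sure to give a count no larger than liftOver's, because a second source can only add placements, and it may find peaks that liftOver misses. Neither the halving nor the recovered positions' accuracy is established for your comparison. Test a few hundred liftOver failures and some successes against EPO, requiring 10% alignment in each. If few failures map, stay with liftOver. If positions conflict or violate gene order, try a stricter cutoff first. If many map with matching flanking genes and shared positions agree, follow your labmate's advice and count double failures.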